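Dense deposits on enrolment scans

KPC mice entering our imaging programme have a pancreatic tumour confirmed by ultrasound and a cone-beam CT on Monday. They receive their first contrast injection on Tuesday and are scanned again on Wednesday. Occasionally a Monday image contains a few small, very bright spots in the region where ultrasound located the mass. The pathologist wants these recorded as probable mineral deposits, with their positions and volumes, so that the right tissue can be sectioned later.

Most people would begin by thresholding the spots and measuring them as mineral, and that is correct for these images. It becomes unreliable once a mouse has received Fenestra LC. Although sold for liver imaging, that agent can accumulate in fibrotic KPC tumours, producing bright patches at 24 hours and residual enhancement six days on. The evidence is limited, but it is reason to compare any bright patch with a precontrast image. Monday's scan already precedes the animal's first injection, so it cannot contain retained agent. Follow the routine procedure.

1. Open the Monday reconstruction at full resolution, because downsampling blurs small deposits into their surroundings.
2. Draw a generous search region using the ultrasound position and nearby landmarks. The tumour's own edge is poorly defined on unenhanced CT.
3. Inspect each spot in three planes. Reject ribs, vertebrae, ring artefacts and material inside the stomach or bowel, since mineral in chow also looks dense.
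4. Apply the facility's mineral threshold for this scanner and tube voltage. Keep it fixed across mice, because changing it alters the apparent size of every deposit.
5. Multiply the number of selected voxels in each spot by the voxel volume. Mark spots only one or two voxels wide as too small to size reliably, since partial-volume effects dominate at that scale.
6. Save the coordinates and an image of each spot, so that the pathologist can orient the specimen.
7. Enter the finding as probable mineralisation and request a von Kossa or alizarin red stain on tissue that has not been decalcified. Histology establishes whether the deposit lies in the tumour or in neighbouring tissue.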